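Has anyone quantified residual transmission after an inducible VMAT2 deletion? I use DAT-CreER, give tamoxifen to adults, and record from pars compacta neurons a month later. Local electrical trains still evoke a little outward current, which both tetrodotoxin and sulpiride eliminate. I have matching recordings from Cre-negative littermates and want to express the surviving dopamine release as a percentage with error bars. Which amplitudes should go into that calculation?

Use amplitudes recorded during α2 receptor activation, in both groups. Norepinephrine axons keep their VMAT2 in your mice, and stimulating them also produces a D2 current that tetrodotoxin and sulpiride eliminate. It adds little to a normal IPSC but could account for something like half of yours, making the deletion look less effective. There is not much evidence on how this varies between preparations, so check it in each cell.

Stimulate once a minute and average three responses for your baseline. Wash in the agonist UK14,304 at 1 µM for around eight minutes to inhibit those axons, and average three settled responses. Then change to 1 µM idazoxan for the same time. A rebound shows that the cell was not simply fading.

Average the UK14,304 values per animal, divide the mutant group mean by the littermate group mean, and multiply by 100. Bootstrap animals for error bars and give the baseline ratio too. Both groups should lose similar absolute currents, with mutants losing proportionally more.

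Whatever persists could still reflect remaining VMAT2 or incomplete suppression.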